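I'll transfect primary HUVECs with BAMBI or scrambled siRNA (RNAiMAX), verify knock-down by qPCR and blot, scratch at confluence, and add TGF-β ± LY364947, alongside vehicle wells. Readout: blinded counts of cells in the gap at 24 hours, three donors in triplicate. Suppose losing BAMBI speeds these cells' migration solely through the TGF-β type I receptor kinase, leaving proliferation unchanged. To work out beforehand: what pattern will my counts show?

BAMBI is a decoy receptor that dampens TGF-β signalling, and LY364947 inhibits the type I receptor kinase. If knock-down speeds migration solely through that kinase, its advantage should appear when the kinase is active and vanish when it is blocked. With proliferation unchanged, differences between the two siRNAs in the gap will reflect movement.

Could lipid transfection itself alter migration? It may slow primary HUVECs somewhat, but the scrambled cells receive the same lipid, RNA dose and handling, and both are scratched at confluence. To hide the effect, the stress would have to leave the cells barely able to move, which is unlikely with cells healthy enough to form a monolayer. A shared shift in baseline leaves the comparison intact.

Vehicle wells will not be free of signalling, since serum and the cells themselves supply some TGF-β. Knock-down can therefore have an effect without added ligand. The response of scrambled cells to added TGF-β depends on dose and conditions, so the informative comparison is between the two siRNAs within each treatment. Donors may differ in absolute counts, so I will average the triplicates and compare within each donor.

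With vehicle, I expect somewhat more cells in the gap after BAMBI knock-down, to the extent that background TGF-β is active. With added TGF-β, knock-down counts should clearly exceed scrambled counts, probably by a wider margin unless the dose saturates the response. With TGF-β plus LY364947, the knock-down advantage should disappear, leaving both siRNAs with about the same count, although that shared level need not equal the vehicle baseline.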